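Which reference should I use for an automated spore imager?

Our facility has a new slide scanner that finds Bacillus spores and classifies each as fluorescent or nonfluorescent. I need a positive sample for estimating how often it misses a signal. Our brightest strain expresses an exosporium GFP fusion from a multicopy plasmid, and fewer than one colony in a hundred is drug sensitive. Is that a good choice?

Best answer: Use a strain with the fusion integrated once at a neutral chromosomal locus, and verify it by hand. Your plasmid stock may contain many truly dark spores despite excellent marker retention, and you would blame the scanner for them. Integrants glow less strongly, but labeling generally tops 90%. Locate a few hundred spores in brightfield and classify them manually against untagged controls. Scan those same fields, then divide missed positives by manually confirmed positives. Experience here covers just one species, so count your plasmid stock too, and assume neither is fully labeled.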